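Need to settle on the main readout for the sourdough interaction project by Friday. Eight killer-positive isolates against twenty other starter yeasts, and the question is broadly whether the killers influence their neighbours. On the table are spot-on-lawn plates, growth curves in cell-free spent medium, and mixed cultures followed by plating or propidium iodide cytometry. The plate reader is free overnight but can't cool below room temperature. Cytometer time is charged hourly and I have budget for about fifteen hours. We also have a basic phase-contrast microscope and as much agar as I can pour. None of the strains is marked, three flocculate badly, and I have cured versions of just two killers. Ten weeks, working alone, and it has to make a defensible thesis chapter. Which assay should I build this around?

Build it around spot-on-lawn plates. They handle all 160 pairings cheaply, tolerate flocculation, need no markers and reveal stimulation or altered morphology as well as killing.

1. In weeks 1 and 2, pilot methylene blue YPD at pH 4.5 and 20 °C, with about 100,000 lawn cells per mL. Disperse flocculent strains with EDTA, then wash. Start curing the other six killers.
2. In weeks 3 to 6, run three independent replicates with cured and sensitive controls. Measure zones, photograph for two weeks and examine odd edges microscopically. Neighbours can respond without dying, so score late white or raised rings separately, and compare cell elongation beside killer and cured spots before calling a pair negative.
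3. In weeks 7 and 8, confirm selected pairs at sourdough pH, prioritising killers with cured partners. Leave the rest for writing.

Spent medium curves suit nonflocculent hits if the reader stays below 25 °C, with heated and cured controls. Save cytometry for confirming death in single strains, since unmarked mixtures are hard to resolve.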